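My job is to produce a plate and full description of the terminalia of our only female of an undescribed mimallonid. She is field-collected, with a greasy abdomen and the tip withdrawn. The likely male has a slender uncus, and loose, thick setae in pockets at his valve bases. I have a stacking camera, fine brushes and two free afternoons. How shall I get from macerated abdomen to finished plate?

Whichever way I work, I must disturb this specimen to see it, and I get one attempt. Weak associations give way first in any preparation, and the result can still look complete. I remember that isolated yeast stress granules keep their usual markers yet can lack a protein that formed visible foci in the cells, probably because it comes off during lysis.

What could be weakly held here? The male's setae could, if she received any. I might sweep them away as debris, then describe her pouches as empty.

Mimallonid females can carry such setae beside the papillae anales, and simply extending the segments can expel most of them. There is little evidence on how common that is, but I have no spare. I'll photograph his setae first, then switch dishes and tools. I'll stack dorsal and ventral views of her, submerged and still retracted, before any brushing, squeezing or flushing, and note how full each pouch is. Next I'll ease the segments out under the microscope, keep each side's contents in a labeled microvial, and repeat the views. After comparing those setae with his and her own, I'll clean, stain and finish the plate, showing both states if anything moved.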